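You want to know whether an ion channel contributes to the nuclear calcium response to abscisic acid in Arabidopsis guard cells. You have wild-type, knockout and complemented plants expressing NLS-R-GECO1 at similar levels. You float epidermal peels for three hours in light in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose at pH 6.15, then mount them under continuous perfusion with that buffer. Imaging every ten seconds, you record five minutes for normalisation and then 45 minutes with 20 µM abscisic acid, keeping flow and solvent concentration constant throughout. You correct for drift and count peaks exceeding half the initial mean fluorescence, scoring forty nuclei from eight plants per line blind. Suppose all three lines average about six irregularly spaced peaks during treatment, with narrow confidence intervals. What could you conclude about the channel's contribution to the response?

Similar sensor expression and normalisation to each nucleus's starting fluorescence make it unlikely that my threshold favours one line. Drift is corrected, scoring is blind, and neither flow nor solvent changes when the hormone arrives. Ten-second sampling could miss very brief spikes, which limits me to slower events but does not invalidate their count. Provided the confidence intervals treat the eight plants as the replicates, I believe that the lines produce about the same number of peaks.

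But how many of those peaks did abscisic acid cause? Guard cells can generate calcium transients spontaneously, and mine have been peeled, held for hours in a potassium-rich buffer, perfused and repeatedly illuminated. That buffer also supplies 20 µM CaCl₂ throughout. It sounds too little to matter, but experiments with this nuclear sensor indicate that it can itself drive repeated fluctuations large enough to score, and that omitting it quietens the nuclei. The mechanism is unknown and the evidence limited. A knockout with a weakened hormone response could still fluctuate normally in this buffer, so six peaks in every line would not show that the channel is dispensable.

I would draw no conclusion about its contribution yet. I would still open the stomata for three hours in the full buffer, but then perfuse with 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15, with no added calcium or chelator. After five minutes of baseline, I would give 20 µM abscisic acid in that same solution for 45 minutes.

Beforehand, I would run full-length solvent-only recordings with and without calcium, to see whether omission flattens the traces despite the handling and illumination. I would also confirm that wild type still responds to hormone. Against that quiet background, a reduction in the knockout that complementation restores would support a role for the channel.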